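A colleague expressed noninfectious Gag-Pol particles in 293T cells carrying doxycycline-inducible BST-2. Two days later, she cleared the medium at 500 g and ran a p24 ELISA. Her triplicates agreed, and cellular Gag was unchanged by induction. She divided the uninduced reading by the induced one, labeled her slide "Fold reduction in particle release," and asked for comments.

Pellet the particles before using that label. Spin equal volumes at 23,000 g for three hours, verify that pellet plus leftover p24 matches the input, and divide uninduced by induced pellet p24. After induction, most antigen in the medium may be free protein that escapes tethering, however well the triplicates agree. An apparent 5–8-fold reduction can thus be around 20–40-fold in particles. Not every lab finds this gap, so check the share that pellets in both cultures. Meanwhile, label the slide "supernatant p24" and call the ratio a probable minimum for the particle effect.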